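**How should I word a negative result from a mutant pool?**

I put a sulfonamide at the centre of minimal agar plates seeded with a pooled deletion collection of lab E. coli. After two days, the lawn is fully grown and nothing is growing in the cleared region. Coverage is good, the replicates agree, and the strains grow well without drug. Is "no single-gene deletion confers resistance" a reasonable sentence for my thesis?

**Best answer**

For now, the sentence you can support is "inconclusive at 48 hours". Put the plates back and read them on day seven.

Deletions that give sulfonamide resistance do exist, but the cells may stay partly inhibited and take days longer than the lawn to become visible. The familiar two-day reading works for other antibiotic classes. None of your checks addresses this: coverage shows that the mutants were plated, replicates share the same clock, and these mutants can look perfectly healthy without drug.

Run the parent alone for the same week, so you can recognise background from new mutations or weakening inhibition. Then sequence up to about 48 colonies per plate and require two independent colonies per gene. To confirm one, dilute it 1:500 into the parent, repeat the week-long assay and look for it in at least three of four colonies from the cleared region.

The week is a practical figure for E. coli on supplemented M63 at 37 °C. On another medium, watch for at least that long and score when the excess over controls plateaus. If nothing comes up, write "no resistance was detected" and give your conditions.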